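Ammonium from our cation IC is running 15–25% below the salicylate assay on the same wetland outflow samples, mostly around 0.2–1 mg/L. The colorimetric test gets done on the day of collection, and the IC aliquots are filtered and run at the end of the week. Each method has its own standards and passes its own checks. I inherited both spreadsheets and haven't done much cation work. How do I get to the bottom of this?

Check the units first. Ammonium reported as N is 22% lower than the same amount reported as NH4, right in your range, and each method would still pass its own checks.

1. Trace both standard certificates through the spreadsheet formulas, rather than trusting the column labels. If the IC reports as N and the assay as NH4, multiply the IC results by 1.288 and see whether the gap closes. Running one standard by both methods will confirm it.
2. If the units match, suspect storage, since microbes can consume ammonium even after filtering. Run one fresh, filtered sample by both methods on collection day and again at the week's end. If both fall, filter at 0.2 µm on collection, then refrigerate and run within 24 hours, or freeze.
3. If the IC is low even on fresh samples, look at its calibration and the sodium peak. Suppressed ammonium response is curved, so use a quadratic fit over about 0.1 to 2 mg/L. Sodium elutes just before ammonium and can hide part of it, which weaker eluent or dilution helps.
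4. If the IC checks out, colour or turbidity may be inflating the assay. Use filtered sample and subtract a sample blank made without the hypochlorite reagent.

Keep the original spreadsheets untouched, and label future results explicitly as mg N/L.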